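A step that removes a distinctive part of a sample leaves a remainder that can look fine and still mislead. Today's reading was on brain scans, where corrupted frames are deleted. Average head motion in the surviving frames omits the worst movements, so that check can pass while results still depend on how much each person lost. The loss needs its own measurement.

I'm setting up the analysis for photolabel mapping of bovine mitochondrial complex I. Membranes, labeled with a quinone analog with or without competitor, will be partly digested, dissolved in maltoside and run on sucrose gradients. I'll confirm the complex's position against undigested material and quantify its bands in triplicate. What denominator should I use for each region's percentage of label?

Peak position is like that motion average: it describes the survivors and says little about what left. The resemblance is only logical, and unlike bad frames, my omitted material would be good data. Cleaved ryanodine receptor can drop a heavily labeled fragment and still sediment normally. I don't know that complex I does, but if 40% of the label left, a region scoring 50% in the peak would really hold 30%.

The denominator should therefore be competable label in all complex I fragments, from top fraction to pellet, corrected for loading. I'll identify the bands by mass spectrometry to exclude other quinone-binding proteins. Before calculating percentages, I'll check the sum against undigested complex, and the band pattern against an unfractionated digest of labeled, purified complex.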